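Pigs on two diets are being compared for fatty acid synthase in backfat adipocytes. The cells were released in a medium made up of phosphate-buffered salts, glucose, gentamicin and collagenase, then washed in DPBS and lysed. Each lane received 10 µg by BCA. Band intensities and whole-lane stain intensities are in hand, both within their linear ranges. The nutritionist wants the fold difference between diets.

Start from what enters a lane. It holds a mass C of cell protein and a mass A of protein carried over from the medium. If the enzyme makes up a share p of cell protein, its band gives T = a × p × C, while the stain gives S = b × (C + A). Here a and b are detection constants for the blot. Therefore:

T/S = (a/b) × p × C/(C + A).

The last factor causes trouble when adipocytes are digested with BSA. Albumin lingers despite washing, so A becomes appreciable and the ratio falls.

These cells were prepared without albumin, and the small amount of collagenase is negligible after washing. Thus A is effectively zero, and T/S = (a/b) × p. The usual ratio is proportional to the abundance we want.

Subtract background, divide each band by its whole-lane signal, and obtain one value per pig. Divide one diet's mean by the other's on the same blot. The constants cancel, giving the fold difference without further correction.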